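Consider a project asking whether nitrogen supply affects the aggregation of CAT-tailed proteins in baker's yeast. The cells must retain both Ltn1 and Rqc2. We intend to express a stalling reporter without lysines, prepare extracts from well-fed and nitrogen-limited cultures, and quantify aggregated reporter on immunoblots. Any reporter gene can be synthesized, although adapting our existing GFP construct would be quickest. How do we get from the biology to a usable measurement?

Establish first that the reporter gives an Rqc2-dependent smear near the wells. The need for this follows from how the signal forms.

Ltn1 marks stalled chains for degradation on their lysines. Removing those lysines allows CAT tailing by Rqc2, and tails drive aggregation. But a tailed chain need not yield detectable aggregates. Lysine-free GFP stalled at twelve rare arginine codons shows tails and no aggregates in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved mRNA shows smears at both positions, on limited evidence from migration alone.

The cause could be abundance, stall trigger or HA tag number. Since we cannot say which, we preserve all the features.

1. Build ZZ with three N-terminal HA copies. Change every lysine to arginine with yeast-preferred codons, and keep junctions lysine-free. Add a self-cleaving hammerhead ribozyme and in-frame GFP, with no intervening stop.
2. Because aggregates pellet at 16,000 g, clear gently, for example for five minutes at 1,000 g. Boil in SDS and blot up to the wells.
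3. Expect a tail smear just above the monomer position and a much slower smear, without a clear monomer band. Exclude the discrete fusion made from uncleaved mRNA.
4. To establish what the smear depends on, run lysine-containing and early-stop versions alongside, in wild-type and rqc2Δ cells.
5. Include an ordinary stalling reporter in ltn1Δ cells. If it shows no aggregates, fix extraction or transfer.
6. If only tails appear, try proteasome inhibition together with immunoprecipitation. This reveals aggregates of lysine-free GFP, using 75 µM MG132 for two hours in medium with 0.1% proline and 0.003% SDS. Such aggregates need not reflect uninhibited cells.

Proceed to the nitrogen comparison only with a reporter whose slow smear appears under your assay conditions and disappears without RQC2.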